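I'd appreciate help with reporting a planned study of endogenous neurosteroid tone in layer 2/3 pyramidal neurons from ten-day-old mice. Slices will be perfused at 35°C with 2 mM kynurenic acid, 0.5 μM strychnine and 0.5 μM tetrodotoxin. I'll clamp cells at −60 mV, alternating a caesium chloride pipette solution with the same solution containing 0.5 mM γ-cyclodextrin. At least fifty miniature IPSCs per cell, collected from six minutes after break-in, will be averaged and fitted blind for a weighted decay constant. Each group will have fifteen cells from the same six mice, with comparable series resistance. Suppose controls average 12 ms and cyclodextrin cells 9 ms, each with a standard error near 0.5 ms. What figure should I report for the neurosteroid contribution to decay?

I start with what the subtraction represents. Neurosteroids reach their sites on GABA-A receptors through the membrane, so an intracellular scavenger can draw them away and shorten the current. The question is whether anything else would plausibly shorten it by a quarter.

My first thought is that cyclodextrin might extract lipids or disturb the receptors directly. To change the interpretation, that would have to explain a substantial part of the 3 ms. But cholesterol depletion typically uses several millimolar methyl-β-cyclodextrin, whereas γ-cyclodextrin extracts cholesterol much less effectively while binding neurosteroids well. At 0.5 mM inside the cell, it also has no access to the extracellular GABA site and adds negligible osmolarity. I therefore think a large nonspecific effect is unlikely. Pipette α-cyclodextrin, whose cavity is too small for steroids, could strengthen the attribution, but I wouldn't withhold the estimate without it.

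Next I wonder whether six minutes allows enough removal. A molecule of about 1.3 kDa should reach the soma and proximal dendrites of these small neurons within a few minutes, and those regions supply many of the well-resolved miniature events. Some steroid could persist distally or be replenished, which would make the estimate somewhat conservative. General effects of dialysis and chloride loading are shared by the controls, and comparable series resistance makes differential filtering an unlikely explanation.

I would report a neurosteroid contribution of about 3 ms, or 25% of the control decay constant, describing it as the γ-cyclodextrin-sensitive component under your recording conditions. Equivalently, endogenous tone prolongs decay by about 33% over the 9 ms baseline. Your standard errors combine to give about 0.7 ms for the difference, with a rough cell-level 95% confidence interval of 1.5 to 4.5 ms.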